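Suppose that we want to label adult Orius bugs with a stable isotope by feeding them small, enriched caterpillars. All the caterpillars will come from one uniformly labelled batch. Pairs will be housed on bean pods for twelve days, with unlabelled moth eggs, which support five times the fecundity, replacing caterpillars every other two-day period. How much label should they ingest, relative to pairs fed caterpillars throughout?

Uneven enrichment is the usual worry, but the uniform batch disposes of it. More important is that the two groups reach the same meal from different diets, and organisms carry their recent circumstances with them. Yeast held longer in slow continuous culture can survive less well after an identical shift to near-zero growth, for unknown reasons.

Our alternating bugs meet each batch of caterpillars well fed, whereas the reference bugs are always undernourished. Answering "half" assumes equal appetites. It would overstate intake, and the faint labelling might then be blamed on poor assimilation.

After two days on moth eggs, Orius eats only about a third as many caterpillars, although it has no other prey, probably because reserves bridge the gap. Multiply relative consumption, about 0.3, by the fraction of time on caterpillars, 0.5. Expect roughly 15% of the reference intake, provided that prey are eaten equally completely. Confirm this starting estimate by counting survivors over several cycles, with equal numbers offered to both groups and predator-free dishes to correct for other losses.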